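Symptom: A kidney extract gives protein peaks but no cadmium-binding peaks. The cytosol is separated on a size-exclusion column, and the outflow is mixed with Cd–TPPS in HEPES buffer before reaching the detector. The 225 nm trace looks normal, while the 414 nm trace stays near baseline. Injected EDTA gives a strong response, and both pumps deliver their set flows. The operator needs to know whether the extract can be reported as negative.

TPPS that has lost its cadmium can stick to proteins, which pushes its 414 nm band toward the 432 nm band of the complex. A flat trace in plain buffer is therefore inconclusive. The EDTA injection contains no protein and cannot reveal this fault.

Remedy: Prepare 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Let the 432 nm band form, then add 0.1% SDS to keep the dye off the proteins. Introduce this after the column, leaving the separation free of detergent. Avoid injecting more extract, which is likely to increase the interference.

Verification: The eluate dilutes the SDS and can change the pH, so reproduce your mixing ratio in a cuvette. The complex should remain stable in the blank, and EDTA should produce a 414 nm peak with your heaviest protein load present. If that peak is still shifted, adjust the SDS and recheck.

If the trace stays flat: Scarce, weak, slow or detergent-sensitive binders remain possible. Experience with this recipe is limited, so check important fractions by calorimetry without dye or SDS.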